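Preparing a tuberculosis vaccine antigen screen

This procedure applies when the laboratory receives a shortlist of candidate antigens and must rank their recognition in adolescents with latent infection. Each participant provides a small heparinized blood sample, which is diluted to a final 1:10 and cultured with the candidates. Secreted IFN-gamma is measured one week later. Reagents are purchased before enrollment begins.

Buy every candidate as recombinant protein.

1. Stimulate with 5 µg/mL protein. Peptide pools can yield almost nothing in week-long whole blood cultures, probably because they degrade.
2. Keep endotoxin below about 0.1 EU/mL, because contamination can mimic recognition.
3. Move peptide-only candidates to overnight testing and rank them separately, since the results are not comparable.
4. Before enrollment, run a known antigen in both formats at both durations, using sensitized and unexposed donors. Support for this rule is limited and laboratories disagree, so look for peptide responses that vanish by day seven.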